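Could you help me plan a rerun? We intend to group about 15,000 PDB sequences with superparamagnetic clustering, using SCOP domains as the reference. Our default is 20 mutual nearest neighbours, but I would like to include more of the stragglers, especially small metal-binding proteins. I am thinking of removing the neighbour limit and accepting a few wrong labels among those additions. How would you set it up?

Freeze the clusters you obtain at low K, and widen the neighbourhood only for their representatives and the stragglers. Simply removing the limit harms the sequences you already cover: on PDB, they account for most of the added SCOP errors, and the total rises by more than a third. The additions themselves are about 90% correct.

1. Exclude pairs with E above 0.1, and use d = −1/log10(E).
2. Starting with K=2, raise the temperature from 0.0001 to 2 by 0.01, with 20 spin states and 200 warm-started iterations each time. Link neighbours with spin correlation over 0.5.
3. Freeze every leaf, that is, each cluster that melts without dividing into at least two subclusters of three or more.
4. Pass on its member with the smallest summed distance to the others, together with all unassigned sequences.
5. Repeat for K=6, 20, 64 and all neighbours.

Overall coverage should exceed your default's by some 5–10%, with a lower error rate. Leaves may be only parts of families, so count clusters per known family and merge where needed. Use this schedule for the rerun.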